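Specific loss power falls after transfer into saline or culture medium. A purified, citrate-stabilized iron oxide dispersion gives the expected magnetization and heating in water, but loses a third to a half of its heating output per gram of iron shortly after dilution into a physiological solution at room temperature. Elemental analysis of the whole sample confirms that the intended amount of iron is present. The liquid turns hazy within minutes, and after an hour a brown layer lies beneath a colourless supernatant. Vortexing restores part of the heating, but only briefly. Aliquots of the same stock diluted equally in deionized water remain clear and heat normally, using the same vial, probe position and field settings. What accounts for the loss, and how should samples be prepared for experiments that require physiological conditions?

The loss comes from salt-induced aggregation. Citrate stabilizes particles by charge, and about 150 mM salt screens that repulsion, while calcium, magnesium and phosphate in medium bridge or displace the citrate. Aggregation hinders rotation and changes magnetic relaxation through dipolar coupling, and settling moves iron away from the probe. Vortexing lifts the sediment without restoring the repulsion, so recovery is brief.

The remedy is to add a steric barrier before the particles meet salt:

1. For cell culture, try protein first. Mix particles at about 1 mg Fe/mL with 5 to 10 mg/mL serum albumin in water near pH 7.4, leave for 30 to 60 minutes, then add them to complete medium with mixing. This is quick, although the adsorbed protein affects cell uptake.

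2. For saline, serum-free work or long incubations, graft on 2 to 5 kDa PEG with a phosphonate or nitrocatechol anchor. Start with about 5 mg per mg Fe overnight, then remove the excess by ultrafiltration. This is the most dependable route, and the fallback if albumin fails.

3. For a cheaper coating, use low molecular weight poly(acrylic acid), which tolerates saline well but needs testing against the calcium in your medium.

If only isotonicity matters, the existing particles can go into 5% glucose, although they will still be vulnerable once they meet salt. Always start from fresh stock, since sonication seldom fully reverses this aggregation, and sterile filter before adding to medium, assaying iron afterwards.

Validate the preparation in the actual medium at 37 °C and the working concentration. Measure size by DLS and initial heating slope immediately, at one hour and at the longest exposure time. Look for no haze, a steady size and heating within about 10% of the same coated particles in water. Subtract a matching medium blank, because conductive solutions can heat in the field. For intracellular work, also measure an immobilized sample, since even well-coated particles cluster and lose mobility in endosomes.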